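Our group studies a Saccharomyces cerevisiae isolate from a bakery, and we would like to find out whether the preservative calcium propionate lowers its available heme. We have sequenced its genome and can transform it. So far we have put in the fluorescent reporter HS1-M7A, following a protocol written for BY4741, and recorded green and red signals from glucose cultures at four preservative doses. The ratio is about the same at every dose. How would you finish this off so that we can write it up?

M7A owes its familiar 20-50% occupancy to the defective HAP1 allele of S288C derivatives such as BY4741. Healthy yeast with functional Hap1 hold much less free heme, so your flat ratios may come from an already empty sensor. Check HAP1 in your genome sequence. If it is intact, plan to repeat the doses with the tighter-binding HS1, which is roughly 70% loaded in W303. That figure is thinly supported and may not transfer, so first calibrate both sensors against depleted and permeabilized, hemin-saturated cells. Keep whichever has room to fall well beyond replicate noise.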